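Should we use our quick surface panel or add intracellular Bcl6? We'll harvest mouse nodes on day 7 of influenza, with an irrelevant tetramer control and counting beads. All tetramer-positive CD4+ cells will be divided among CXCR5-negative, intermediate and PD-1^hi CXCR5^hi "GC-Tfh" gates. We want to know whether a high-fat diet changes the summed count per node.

Nonspecific tetramer binding is the obvious worry, and your control covers that. You are also applying a mature cell's description early in a response, when other cells may share it and be counted under its name. The high gate can fill before germinal centers form, with cells carrying only intermediate Bcl6. Findings differ between labs, so a claim about GC-Tfh cells would need checks of Bcl6 intensity and of the centers themselves.

However, misnaming does harm only when the answer depends on which subset a cell belongs to. You will add the subsets together, and each cell contributes once whatever it is called. Use the surface panel, convert the summed events to cells per node with your beads, and compare the diets.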